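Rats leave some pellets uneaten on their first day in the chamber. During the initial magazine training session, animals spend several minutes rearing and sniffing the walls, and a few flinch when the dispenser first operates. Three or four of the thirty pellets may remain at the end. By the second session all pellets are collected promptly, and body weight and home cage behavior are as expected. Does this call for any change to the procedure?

No change is needed. Rearing and sniffing are normal exploration of a new chamber, and a flinch at the first few dispenser operations usually fades as the sound comes to predict food. Eating 26 or 27 of 30 pellets on the first day is a good start, and prompt collection in the second session shows that magazine training has worked. The rats can move on to the next stage as planned.

Keep counting leftovers for each rat, and clear the cup between animals so that each count is accurate. An extra magazine session is only worthwhile for an individual that is still leaving pellets or hanging back from the cup after the second day, which none of these are. If it is not already routine, giving future cohorts a few reward pellets in the home cage for a day or two beforehand makes the food familiar and tends to reduce first day leftovers, but this is optional.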